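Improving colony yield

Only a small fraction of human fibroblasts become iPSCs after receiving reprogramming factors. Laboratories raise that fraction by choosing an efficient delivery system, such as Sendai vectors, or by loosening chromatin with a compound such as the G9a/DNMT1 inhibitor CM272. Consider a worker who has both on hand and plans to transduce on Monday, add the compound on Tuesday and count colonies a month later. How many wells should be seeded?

No number of wells makes this plan dependable, because the yield may be zero. Sendai supplies factors only while its RNA replicates, and CM272 activates interferon response genes that probably shut this replication down. Loosened chromatin achieves nothing without the factors. Either keep Sendai and omit the compound, or keep the compound and use episomal plasmids or, if integration is acceptable, lentivirus, where yield roughly triples. Evidence for the conflict is sparse and its mechanism unproven, so confine the combination to a small pilot that follows vector RNA, viability and colonies against vehicle.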